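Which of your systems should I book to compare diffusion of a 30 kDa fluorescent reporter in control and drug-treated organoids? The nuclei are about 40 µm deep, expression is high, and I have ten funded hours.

Book a point-scanning confocal with fast FRAP, a 37 °C incubator and a 40x water or silicone immersion objective. I don't have your facility's instrument list, so ask the staff which system matches. High expression suits FRAP but is poor for FCS, and 40 µm is usually within confocal reach if the objective is matched to the sample.

I'd divide the ten hours as follows.

1. Spend two hours on a pilot with staff. Mount organoids close to #1.5 glass in minimal matrix, check the working distance, and adjust the correction collar at depth. Start with a spot of 1 to 1.5 µm radius, a single full-power bleach under about 20 ms, and a small frame imaged every 10 to 20 ms. A free reporter this size will probably diffuse at 20 to 40 µm²/s and recover in tens of milliseconds, so the delay between bleaching and imaging matters greatly.
2. Use three two-hour sessions for independent cultures, alternating vehicle and drug samples. Aim for 10 to 15 nuclei across several organoids per condition each time, at matched depths, averaging a few shallow bleaches per nucleus.
3. Keep two hours for repeats, and analyse the pilot before using any further time.

Fit a model that includes the real bleach timing and nuclear boundary and matches the measured postbleach profile, because diffusion during the bleach can create a false difference if the drug changes nuclear size. A small slow pool can also mimic a change in D, though whether free reporters have one is disputed. Record several seconds of recovery and fit one component first, adding a second only if it removes a reproducible mismatch, then compare the fast D and slow fraction separately. In the pilot, check that doubling the bleach duration leaves D unchanged. Treat cultures as your replicates, and include an unbleached recording to correct for fading.

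If frames are too slow, use line scans through the spot. Choose two-photon FRAP if scattering prevents a clean bleach at depth, or a spinning disc with a bleaching unit if the organoids are clear and speed is the limit. FCS becomes attractive only if you can get much dimmer cells, ideally around 100 nM or below.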